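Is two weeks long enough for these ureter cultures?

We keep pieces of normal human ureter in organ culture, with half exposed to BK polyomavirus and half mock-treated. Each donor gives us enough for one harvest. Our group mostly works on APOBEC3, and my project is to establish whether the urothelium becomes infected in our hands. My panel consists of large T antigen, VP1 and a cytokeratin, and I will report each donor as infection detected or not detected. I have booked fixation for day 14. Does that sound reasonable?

Best answer: The staining you want arises inside infected cells as the virus goes through its own cycle. Large T antigen is made first, and the capsid protein VP1 follows. This is slower in quiescent urothelium than in dividing cultures, but both can be widespread by two weeks.

Day 14 causes trouble when the readout is the tissue's APOBEC3 response. That appears later, mostly in virus-negative cells beside infected cells being extruded, and calls for fixation at about day 21. Your panel contains only viral proteins and an epithelial marker, and none of these has to wait for that response. Keep your booking and proceed as usual.

1. Fix the exposed and mock pieces together on day 14, using the same fixative for the same length of time.
2. Embed them on edge so that sections show the full thickness of the urothelium. Check with haematoxylin and eosin that the lining is present and the mocks are healthy.
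3. Stain for large T antigen, VP1 and cytokeratin. Include a known BK-positive section to show that the staining works, and a section without primary antibody to reveal background.
4. Image everything with the same settings, and set your threshold against each donor's mock.
5. Examine several levels per piece, since infection may be patchy. Look for nuclear viral staining within the cytokeratin-positive layer.
6. Report infection as detected where that staining is clear and the mock is clean. Report it as not detected only if the epithelium is preserved and the positive control worked.

Donors vary in pace, so state the harvest day alongside any negative result. Record the two viral markers separately as well, because large T antigen shows early gene expression, while VP1 shows that infection has reached late gene expression. For the question you are asking, there is no need to schedule an extra week.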